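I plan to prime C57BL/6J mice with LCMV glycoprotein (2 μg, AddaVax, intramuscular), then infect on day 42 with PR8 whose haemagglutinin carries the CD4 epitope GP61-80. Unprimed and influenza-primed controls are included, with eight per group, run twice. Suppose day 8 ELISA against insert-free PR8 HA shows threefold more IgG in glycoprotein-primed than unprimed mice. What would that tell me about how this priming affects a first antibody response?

Let's lay out what each group brings to the infection. Both meet influenza HA for the first time, but the glycoprotein-primed mice already have memory CD4 cells against GP61-80. A B cell that captures the modified HA can present that peptide and receive their help, even though its antibody recognises another part of HA.

Could priming itself have raised antibodies that score in our ELISA? LCMV glycoprotein is unrelated to HA, and any antibody against the shared insert has no target on the insert-free coating antigen. To explain a threefold difference, cross-reactive antibody would have to supply twice the entire unprimed response, which is unlikely between these proteins. The exception would be a tag or trimerisation domain shared by the two recombinant preparations. Nothing stated suggests one, and testing serum taken just before infection would readily confirm a negative baseline.

What else differs between the groups? The primed mice received AddaVax, but its innate effects should have faded long before six weeks, especially at a site distant from the lung. Memory T cells might also alter viral load, so we cannot assume identical antigen exposure. However, faster clearance would tend to reduce the available HA, making it a poor explanation for threefold more antibody.

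We can therefore read the result as showing that glycoprotein priming enhances the early IgG response to HA in mice whose B cells have not previously seen it, most plausibly through memory CD4 help directed at the linked epitope. The influenza-primed group, if previously exposed to this HA, shows a true antibody recall response for comparison. Because day 8 lies on the rising part of the curve, the increase could reflect an earlier response, a larger one or both, and it probably comes mostly from early plasmablasts. Affinity, neutralisation and persistence would need their own measurements.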